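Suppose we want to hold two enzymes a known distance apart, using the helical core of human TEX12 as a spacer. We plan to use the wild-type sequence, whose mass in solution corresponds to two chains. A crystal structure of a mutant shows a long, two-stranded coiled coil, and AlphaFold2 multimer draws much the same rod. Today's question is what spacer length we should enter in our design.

If you read the length off that rod, you will overshoot by as much as twofold. In solution, the wild-type TEX12 core dimer is short and four helices thick, probably because each chain doubles back.

Why did the evidence look so convincing? The crystal contains a different molecule, one that forms extended tetramers in solution. The prediction has the wrong shape. And the mass could never object, because a chain weighs the same straight or folded.

So we measure the spacer itself, by small-angle X-ray scattering coupled to size exclusion. Load wild-type core at over 5 mg/ml onto a Superdex 200 Increase 10/300 column running at 0.5 ml/min, and use frames dominated by one species. Compute the distribution of internal distances, P(r). Its endpoint is your length.

Next, plot ln[qI(q)] against q², where I is intensity and q is the scattering vector magnitude. The straight region has slope −Rc²/2, giving the cross-sectional radius Rc. Two helices give roughly 8–9 Å, and four give 10–14 Å.

Scattering won't pinpoint the attachment sites, so treat the measured length as the core's maximum reach. If your design needs the full rod, choose another spacer.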